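Staining immune cells for the receptor CD16a is meant to show whether a drug stops them shedding it. In antibody-treated mice, the drug preserves it on blood natural killer cells, yet cells inside tumours can carry less, probably because synthesis and internalisation also change there.

Microscopists count receptors in a cell's autophagy compartments to measure delivery. The receptor IL-10RB is seldom seen there, probably because its visits are brief, but appears plentifully when a drug slows traffic and breakdown. Both methods read one flow from a level that several flows set.

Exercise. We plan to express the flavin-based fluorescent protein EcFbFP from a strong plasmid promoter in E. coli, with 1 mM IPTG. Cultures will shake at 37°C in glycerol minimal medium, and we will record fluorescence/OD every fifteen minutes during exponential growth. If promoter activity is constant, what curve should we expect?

Solution. Fluorescence/OD is also a level, so it can fall while input holds steady. The reporter corresponds to the receptors, and its degradation and dilution to their departure. With this particular protein and medium, expect a decline that mimics promoter shutdown. Degradation is partly responsible, and flavin shortage may leave new protein dark.

Here the remedy is to change the reporter rather than block its removal. Choose iLOV over EcFbFP or its relative PpFbFP. Grow it aerobically beside a YFP or GFP benchmark with the same promoter, vector, host and medium, subtract the fluorescence/OD of nonexpressing cells, and attribute a trend to the promoter only if both reporters show it.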